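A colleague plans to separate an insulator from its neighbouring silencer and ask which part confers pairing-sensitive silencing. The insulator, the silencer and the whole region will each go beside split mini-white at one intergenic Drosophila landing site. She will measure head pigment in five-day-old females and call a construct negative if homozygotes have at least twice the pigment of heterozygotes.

That cutoff could assign the activity wrongly. At some sites, the bare reporter gains severalfold to about tenfold in homozygotes, so a piece that allows a doubling may still be repressing them disproportionately.

She should build a fourth construct with no fragment, integrate it at the same site and assay it alongside. Each piece's heterozygote/homozygote pigment ratio is then divided by this control's ratio. Results near 1 indicate little or no pairing-sensitive silencing, and higher ones count as evidence for it. I recommend proceeding with this score in place of the cutoff.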